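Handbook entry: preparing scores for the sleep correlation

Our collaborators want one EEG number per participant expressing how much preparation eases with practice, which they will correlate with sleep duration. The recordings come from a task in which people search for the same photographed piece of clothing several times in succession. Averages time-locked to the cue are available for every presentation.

1. Identify the late wave first, because it determines the score's direction. View mastoid-referenced Fz, Cz, Pz and a 475–700 ms map, pooling presentations. Photographs often yield a frontocentral negative slow wave.
2. If so, export signed mean Cz voltage in that window, later presentations minus first. Label positive scores "reduced negativity". Reading them as a growing late positive component would imply added effort and reverse the sleep conclusion.
3. Export the N2 (200–250 ms) and N400 (350–450 ms) separately, because sleep might relate to novelty or familiarity instead.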